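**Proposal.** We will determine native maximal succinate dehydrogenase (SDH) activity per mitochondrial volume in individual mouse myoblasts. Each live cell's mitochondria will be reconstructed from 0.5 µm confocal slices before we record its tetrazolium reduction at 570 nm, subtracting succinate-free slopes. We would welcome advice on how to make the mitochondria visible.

**Review.** Nonspecific tetrazolium reduction is the obvious objection, but your succinate-free subtraction covers it. My concern is that the marker will occupy the machinery before you test it. Markers can alter living targets without visibly harming them. In engineered heart tissue, a calcium sensor slightly weakens healthy muscle yet strengthens one mutant, probably by relieving calcium stress. Your mitochondrial label could likewise make the "native" rate a treated one, and with a dye I would suspect an underestimate.

MitoTracker Green, at just 200 nM for 15 minutes, lowers maximal SDH activity in human airway smooth muscle despite washing and an artificial electron carrier. Choose matrix-targeted GFP, which has no detectable effect there. Myoblasts may differ, so confirm that labelled, imaged cells match unlabelled ones, with 20–30 per group. Do not pool your volume densities with MitoTracker values, since GFP reads higher.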